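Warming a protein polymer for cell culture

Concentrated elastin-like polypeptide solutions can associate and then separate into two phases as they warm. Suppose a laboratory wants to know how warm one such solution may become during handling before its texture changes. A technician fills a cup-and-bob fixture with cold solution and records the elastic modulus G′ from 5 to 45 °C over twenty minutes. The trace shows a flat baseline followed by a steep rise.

The sign of the temperature error on a ramp depends on whether the sample or the thermometer responds more slowly. For steady heating, indicated minus true temperature ≈ heating rate × (sample delay − sensor delay). The familiar expectation that quick ramps overstate a transition counts only the first delay. If the second is longer, as it might be for a sensor buried in the bob, the transition is understated.

The remedy is to measure the onset at about four rates spanning 0.2–2 °C/min. Use new solution or a long cold hold between runs to let associations dissolve. The trend reveals the direction of the error, and the plateau at low rates supplies the value to quote. If no plateau appears, reduce the rate further. Because laboratories disagree and the sensor mechanism has not been demonstrated, check your own fixture against a thermocouple in the sample.

Describe the result as an onset of association. G′ can rise in a clear, ungelled solution, so gelation and clouding each need their own measurement.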